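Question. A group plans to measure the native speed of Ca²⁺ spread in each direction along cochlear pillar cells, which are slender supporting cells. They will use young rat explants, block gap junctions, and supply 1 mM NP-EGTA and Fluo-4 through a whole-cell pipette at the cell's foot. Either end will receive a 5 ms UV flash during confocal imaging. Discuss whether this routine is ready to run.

Model answer. A native property is being sought in cells that are all continuously dosed with a probe able to act on it. Under those conditions the baseline itself can move, and comparisons among the dosed cells will not expose the change. In the mouse dentate gyrus, for example, strongly expressed slow calcium indicators increase the excitability of the neurons they monitor.

Here the cage chelates Ca²⁺, and the pipette both renews it and removes native buffers. In outer hair cells this arrangement can cut speed to a third and create a spurious asymmetry, probably through a sink at the pipette. The same is only a suspicion in pillar cells, but slow footward spread could not safely be credited to their structure.

The group should first measure intact, unpatched cells loaded with AM esters, sacrificing known concentrations. A starting protocol is 20 µM each of cage and indicator, with 250 µM sulfinpyrazone, for 40 minutes at 37°C, followed by rinsing and immediate imaging. They should compare directions within batches at similar amplitudes, and accept an asymmetry from patched cells only if intact cells reproduce it.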